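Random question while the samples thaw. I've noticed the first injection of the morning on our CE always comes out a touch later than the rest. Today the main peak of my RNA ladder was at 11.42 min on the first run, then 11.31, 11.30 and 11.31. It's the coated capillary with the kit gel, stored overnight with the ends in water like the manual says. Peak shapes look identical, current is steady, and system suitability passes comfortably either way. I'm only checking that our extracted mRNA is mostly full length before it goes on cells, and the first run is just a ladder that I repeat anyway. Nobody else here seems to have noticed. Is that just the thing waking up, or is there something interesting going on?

It's just the thing waking up. Your first run is about 1% late and the next three agree within 0.01 min, which is an ordinary first-injection effect.

A few small things can contribute:

- The coating and gel are settling after a night with the ends in water, and the first run under voltage finishes the equilibration that rinsing started.
- The capillary and gel may be slightly cooler at first. Viscosity changes by about 2% per degree, so half a degree would account for the whole shift.
- The buffer in fresh vials changes a little once current has passed through it.

It isn't worth working out which. With identical peak shapes, steady current and suitability passing, none of them affects whether your mRNA looks mostly full length. Keep treating the first ladder as a conditioning run and use the repeat for sizing. If you ever want the first one to match, a longer warm-up or a blank run should do it, but that takes as long as what you already do.

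I'd only look again if times kept drifting through the day or the peaks broadened, and then I'd start with fresh gel and buffer. For today, carry on once the samples have thawed.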